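When a category is defined by a feature that some members lack, those members vanish from its statistics. A spacecraft's dust analyser recognises salty ice grains partly by their sodium signal, which one recording mode omits. Chloride-rich grains have other identifying peaks, but phosphate-rich grains probably slip out of the category, making phosphate look rarer than it is.

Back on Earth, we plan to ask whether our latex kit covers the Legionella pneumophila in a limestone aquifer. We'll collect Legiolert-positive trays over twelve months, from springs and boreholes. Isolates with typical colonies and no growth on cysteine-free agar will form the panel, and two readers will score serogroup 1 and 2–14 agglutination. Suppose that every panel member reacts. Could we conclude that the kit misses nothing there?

Look at how one gets onto the panel. An entry requirement comes before the measurement, and if it removes a particular subtype, that subtype will seem not to exist. Cysteine dependence is our sodium signal, and latex-negative strains could be our phosphate grains. We might announce complete coverage having excluded the very isolates that would contradict us.

That would require the two traits to go together, and as it happens they can. Some environmental L. pneumophila grow slowly and thinly without cysteine, continue to do so on subculture, and react with neither latex. The link has no known explanation, and this aquifer may or may not harbour them. Our conclusion holds only for the cysteine-dependent isolates sampled.

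To go further, keep typical colonies that fail both tests as presumptive L. pneumophila. Identify them by qPCR for the mip gene, or by MALDI-MS run twice with at least one score over 2.00. Add each confirmed isolate to the panel, and count it as a miss for the kit.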